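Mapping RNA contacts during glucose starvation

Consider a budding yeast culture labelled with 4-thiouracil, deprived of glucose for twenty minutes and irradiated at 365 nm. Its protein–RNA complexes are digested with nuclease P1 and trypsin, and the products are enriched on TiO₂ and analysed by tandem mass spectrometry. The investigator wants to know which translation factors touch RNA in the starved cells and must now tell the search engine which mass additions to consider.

Even the shortest list needs two cleavable adducts: 4-thio-UMP minus H₂S (+306.0253 Da) and the same nucleotide with an additional HPO₃ (+385.9916 Da). P1 leaves 5′-monophosphates, so its chemistry predicts only the first. Yet the diphosphate can be the most frequent adduct, and omitting it loses those peptides without warning. It remains dominant after protein dephosphorylation with lambda phosphatase, indicating that the second phosphate belongs to the nucleotide. Evidence for its prevalence is narrow, so count both forms in treated and untreated portions of your own sample.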